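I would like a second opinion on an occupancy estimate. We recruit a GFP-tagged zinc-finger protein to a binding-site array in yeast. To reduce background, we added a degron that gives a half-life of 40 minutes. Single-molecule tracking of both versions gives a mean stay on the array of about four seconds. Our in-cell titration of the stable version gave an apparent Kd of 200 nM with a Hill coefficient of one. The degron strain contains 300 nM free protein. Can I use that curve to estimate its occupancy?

The four-second residence time settles this, and you can use your curve. Degradation lowers occupancy when bound molecules are destroyed about as fast as they would leave on their own, or faster. That is a concern for slowly dissociating proteins such as LacI, because apparent Kd rises by the factor 1 + kdeg/koff.

Here koff is 1/4, or 0.25 per second, while kdeg is ln 2 divided by 2,400 seconds, or about 0.0003 per second. The factor is about 1.001. Practically every molecule leaves the array long before it is degraded, and the matching residence times give no sign that the tag loosens its grip.

Go ahead with the ordinary calculation. Occupancy is C/(Kd,app + C), which gives 300/(200 + 300), or about 60 percent. Your Kd was measured in cells, so it already reflects their chromatin. Carry the uncertainties in concentration and Kd through to the estimate, and keep the degron strain if its spots and background suit your imaging. Turnover gives you no reason to rebuild it.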